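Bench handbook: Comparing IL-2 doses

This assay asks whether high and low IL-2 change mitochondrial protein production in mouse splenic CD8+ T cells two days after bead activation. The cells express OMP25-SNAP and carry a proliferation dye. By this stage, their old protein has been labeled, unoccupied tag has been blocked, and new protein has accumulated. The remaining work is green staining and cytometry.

Standard SNAP staining ends with a warm half-hour rest, but mitophagy continues throughout it. Cells with little old label shed the new signal fastest, so an IL-2 effect on clearance could pass for an effect on production.

1. Stain for 30 minutes at 37°C using 5 µM SNAP-Cell Oregon Green. Carry tag-negative and freshly blocked tubes to expose background.
2. Wash cold two or three times (4°C, five minutes per spin) to limit further loss.
3. **Acquire immediately from ice.** This reading best represents synthesis. Cold washing may leave free dye, so wash again or reduce dye if samples barely exceed controls.
4. Start parallel 37°C aliquots at once in 20 nM bafilomycin A or vehicle. Read after 30, 60 and 120 minutes, because an emerging dim population that the inhibitor reduces identifies clearance.
5. Match division and old-label gates across doses so that you compare like cells. Subtract time-matched tag-negative medians from sample medians to get S(t).
6. Report S(0) for production and S(t)/S(0) for retention. Avoid quoting a protein half-life, since acid quenching can also lower fluorescence.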